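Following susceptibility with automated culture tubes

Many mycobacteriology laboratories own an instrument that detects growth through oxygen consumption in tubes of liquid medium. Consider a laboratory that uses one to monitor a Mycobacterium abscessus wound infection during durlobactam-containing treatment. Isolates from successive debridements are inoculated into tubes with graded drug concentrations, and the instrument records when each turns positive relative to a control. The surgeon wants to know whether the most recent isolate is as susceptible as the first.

The size of a durlobactam MIC shift in *M. abscessus* depends on how the bacteria are grown. Loss of PonA1, a penicillin-binding protein, can increase the MIC more than sixteenfold on agar while leaving it the same or merely doubled in broth. Other resistance mechanisms can be hidden as well. An automated tube is still a broth culture, so matching results cannot be taken to show that susceptibility is preserved. Extra replicates will not lift a twofold shift over a fourfold threshold.

The comparison should therefore be made by agar dilution.

1. Dispense Middlebrook 7H10 agar into 48-well plates, with durlobactam in a twofold series from about 1 to at least 128 mg/L. Leave some wells free of drug.
2. Bring the first isolate, the recent isolate and a susceptible reference to an OD600 of 0.05.
3. Place 15 µL on each well, testing all strains together.
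4. Incubate for five days. A temperature of 37 °C is reasonable, subject to local validation.
5. Check the drug-free wells for growth, then find the lowest concentration that prevents visible growth, using rules for haze and stray colonies fixed in advance. The type strain should read near 8 mg/L.
6. Calculate fold change as the recent agar MIC divided by the first agar MIC. A value of four or more, reproduced independently, indicates reduced susceptibility.
7. Sequence shifted pairs to establish that they are related, and examine *ponA1*. A normal gene does not overturn the result.

While plates are pending, state that liquid testing cannot exclude resistance.

The reason for the discrepancy is unknown. The evidence is limited to one strain background and to 7H9 broth read earlier than the agar, and it may favor mechanisms that show on plates. Laboratories can check their own instrument by running pairs in both formats. The fourfold rule is not a clinical breakpoint, and consequences for β-lactam combinations and patient outcomes remain unsettled.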